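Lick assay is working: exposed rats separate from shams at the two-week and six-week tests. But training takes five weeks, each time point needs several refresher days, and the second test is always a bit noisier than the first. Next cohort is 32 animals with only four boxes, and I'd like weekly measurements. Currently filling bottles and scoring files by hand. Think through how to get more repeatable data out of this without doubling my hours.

I'd keep the assay, replace the refresher blocks with short, regular maintenance sessions, and automate the scoring. The noisier second test probably reflects forgetting between time points, or extinction if silent probes go unreinforced. Check your shams: poor performance that improves across refreshers suggests forgetting, while licking that climbs during testing suggests extinction.

If you train with shock, keep the same mild, intermittent schedule after exposure, in tests and in shams too. Without it, suppression fades and even shams cross their baseline cutoff, whereas tinnitus-like licking can survive limited punishment. Use the lowest one-second shock that breaks spout contact, typically 0.25 to 0.75 mA, on no more than half of silent licks. Spare the first two seconds of silence, and cap shocks at two per preceding sound band and ten per session. Some rats may still learn to treat tinnitus as silence, so interpret apparent recovery cautiously. Shock-free testing suits only two or three widely spaced tests, judged against time-matched shams.

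Start with two maintenance sessions and one test per week, each 20 to 30 minutes. With changeovers, eight runs of four rats take four to five hours a day, three days a week. Keep silent trials to about 20 percent. Pilot the schedule on your current rats, and fall back to fortnightly tests if shams drift.

Give each rat a fixed box and time, with groups balanced across both, and standardize the hours since water. Collect four stable baseline tests, express silent licking relative to sound licking in the same session, and set a minimum lick count in advance. Analyze all weeks in one mixed model. I'd leave the five weeks of training intact, but stagger two balanced squads of 16 by that interval if the daily load is too much.

For your hours, write one script that reads the raw files, scores them and flags bad sessions, then validate it against your hand scores. Fill a second set of bottles in batches with a dispenser. Ask your vet about 2 percent citric acid water in the home cage, which can replace timed water access, though you'd need to monitor weights and revalidate performance.

If you'll be running long studies for years, a rewarded two-choice task generally tolerates repeated testing better, but takes longer to train. Gap startle needs no training, but is too confounded by hearing loss to replace an assay that works.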